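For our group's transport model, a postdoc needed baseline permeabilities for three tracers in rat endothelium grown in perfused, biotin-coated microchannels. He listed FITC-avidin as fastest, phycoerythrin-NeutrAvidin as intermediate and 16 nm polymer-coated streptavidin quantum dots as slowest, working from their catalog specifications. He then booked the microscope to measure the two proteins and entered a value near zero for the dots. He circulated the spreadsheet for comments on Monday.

The dot entry is probably more than ten times too low. He has applied one size ranking to two different routes. The proteins are sieved by junctions, but these dots appear to travel through the cells, which offer far more surface. A better provisional entry puts them first, at around four times avidin, with the large protein last.

That estimate rests on a single cell type and dot formulation, so he should measure the dots too. After confirming linear fluorescence and excess binding capacity without cells, he should perfuse about 0.1 µM tracer in 1% albumin and record the luminal intensity I₀. He should then flush briefly and image every two minutes for twenty minutes. Permeability is (dI/dt)(V/A)/I₀, where I is captured signal in the same segment and V/A is ab/[2(a+b)] for width a and height b.

Diffuse deposits that spare nuclei would support giving dots their own pathway in the model. Dots lodged in cytoplasm would look similar, so the entry should say "apparent" until the signal survives cell removal.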